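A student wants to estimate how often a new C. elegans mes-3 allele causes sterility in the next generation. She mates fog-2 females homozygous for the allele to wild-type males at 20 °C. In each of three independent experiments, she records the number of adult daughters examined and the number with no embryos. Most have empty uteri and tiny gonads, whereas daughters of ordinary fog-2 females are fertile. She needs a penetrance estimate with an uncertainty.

The natural first move is to divide sterile daughters by daughters scored, and here that is correct.

The choice of fog-2 would be a concern if she were testing sperm that lack H3K27me3. That sterility reportedly depends on mes-3/+; fem-2(ts) mothers, feminized at 24 °C with broods reared at 15 °C, so other designs risk false negatives. Her fathers, however, are wild type and supply marked sperm. Her mothers are homozygous mutants, making this the ordinary maternal-effect sterility of mes-3, which needs no fem-2 sensitization.

Suppose each daughter in an experiment is sterile with probability p. Among n daughters, the expected sterile count is np, so an observed count k gives the estimate p = k/n. If daughters are independent, the count has variance np(1 − p), and the estimate has standard error √[p(1 − p)/n]. Near complete penetrance, a Wilson interval behaves better.

Because siblings share mothers and plates, she should also show the three experimental fractions, their mean and their spread beside the controls. She can report this as penetrance from homozygous, fog-2 mothers at 20 °C.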